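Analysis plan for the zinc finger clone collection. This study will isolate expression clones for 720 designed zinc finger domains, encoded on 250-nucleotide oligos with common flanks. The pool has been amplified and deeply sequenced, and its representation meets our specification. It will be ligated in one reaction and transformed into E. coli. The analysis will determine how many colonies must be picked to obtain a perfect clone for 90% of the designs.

The number of picks will be set from the plated transformants. Amplicon projections will be reported only as a best case, because cloning can severely distort a balanced pool. Provisional budgets will allow for 50% recovery, a weakly supported allowance that our measurements will replace.

We will keep outgrowth short and confirm that independent transformants greatly outnumber planned picks. Representative plates, also far exceeding the pick, will be scraped for plasmid sequencing with minimal amplification, and companion plates will be retained. Correlation, dropout and Gini coefficients will be assessed against the amplicon at matched depth.

Projected recovery at N picks will be the mean of 1 − (1 − u·p·q)^N over all 720 designs, where p is scraped frequency, including zeros. Individually sequenced pilot clones will supply the pure, readable fraction u and the sequence-perfect fraction q.

We will adopt the smallest N reaching 90%. A lower plateau will trigger independent recloning or resynthesis of missing designs in a smaller pool, since further picking rarely retrieves depleted designs. Cumulative recovery will be checked after each batch and the projection revised if it lags. Picking will end when each new design costs more than remaking it.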